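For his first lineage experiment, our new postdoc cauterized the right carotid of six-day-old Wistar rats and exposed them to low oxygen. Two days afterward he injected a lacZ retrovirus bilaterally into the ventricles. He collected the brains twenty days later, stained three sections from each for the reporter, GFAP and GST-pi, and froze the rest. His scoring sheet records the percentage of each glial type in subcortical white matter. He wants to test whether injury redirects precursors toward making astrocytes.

The sheet needs a column for total labeled cells, because that total will probably be lower on the right. At injection, the insult had likely killed many of the cycling progenitors that the virus would otherwise have marked. Growth of the small, resistant stem cell population need not replace them so soon.

He should count matched white matter regions and take R as right divided by left. To classify similar numbers, he will need about 3/R sections on the right. He should then multiply the fold change in astrocyte percentage by R. A threefold enrichment, for example, represents more labeled astrocytes only when R is above one third. Ambiguously stained cells belong in a separate class within the total.

Redirection is a harder claim, since losing oligodendrocyte precursors would also enrich astrocytes. His next litter should include a harvest 48 hours after injection, proliferation and apoptosis stains, and hypoxia-only shams. These help separate missing founders from later loss and test his baseline. Existing evidence is sparse, so his own counts must set R.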